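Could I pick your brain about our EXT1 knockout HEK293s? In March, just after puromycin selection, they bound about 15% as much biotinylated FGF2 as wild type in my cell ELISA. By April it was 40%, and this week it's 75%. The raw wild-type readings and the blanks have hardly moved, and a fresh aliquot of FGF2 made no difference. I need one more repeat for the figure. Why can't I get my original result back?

Most likely your knockout is a mixed pool, and cells with working EXT1 are taking over. Puromycin survivors can include unedited cells and in-frame edits, and your stable controls argue against assay drift.

Check by flow with 10E4 or your biotinylated FGF2, detaching with EDTA and including heparinase-treated controls. A large, heparinase-sensitive population would confirm that heparan sulfate is back.

For the figure, thaw your earliest March vial, check it and assay within two or three passages. Don't use the current culture, and report the passages used and the drift.

If nothing was frozen, sort the negative cells now, or redo the edit if too few remain. Allow four to six weeks to grow and sequence two or three clones, freeze them early, and run all the repeats on those.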